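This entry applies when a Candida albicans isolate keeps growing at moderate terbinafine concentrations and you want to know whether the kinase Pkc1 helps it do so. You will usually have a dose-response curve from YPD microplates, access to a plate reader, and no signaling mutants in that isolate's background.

1. **Pair terbinafine with staurosporine.** This choice matters most. Cercosporamide is more selective for Pkc1, but it can give a false negative with terbinafine and reportedly even protects hypersensitive mutants from the drug. Either inhibitor suits fluconazole, fenpropimorph or micafungin. The first two target ergosterol synthesis, as terbinafine does, so a shared pathway does not guarantee compatibility.

2. **Titrate staurosporine alone.** Use twofold steps from about 5 to 1,000 ng/mL and keep the highest dose that preserves about 90% of growth, so that toxicity does not obscure the result. A reference dose with terbinafine is 37.5 ng/mL. Do not simply borrow the 300–500 ng/mL used with fluconazole.

3. **Run a terbinafine gradient with and without that dose.** Include concentrations that alone inhibit growth by less than half, because these leave room to see enhancement. Read OD600 after 48 hours at 30°C.

4. **Normalize each series separately.** Subtract blanks and divide by the matching terbinafine-free control to remove the inhibitor's own effect. Compare MIC80 values, the lowest concentrations that reduce growth by 80%. A lower value with staurosporine supports Pkc1 involvement.

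5. **Challenge any negative result.** Confirm that the inhibitor enhances micafungin, which shows activity only. Then look for improved growth at inhibitory terbinafine concentrations, which signals antagonism. If the inhibitor rescues a hypersensitive strain, the negative says nothing about Pkc1 and you should switch inhibitors. These checks also let you verify the cercosporamide problem, for which the evidence is narrow and the mechanism unproven.

6. **Limit your claim.** Staurosporine inhibits many kinases, so firm attribution needs genetics. Some negatives are real: Cdr1 overexpression can sustain fluconazole resistance despite Pkc1 inhibition, although this is not established for terbinafine. Recheck dose and compatibility whenever the medium or species changes.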